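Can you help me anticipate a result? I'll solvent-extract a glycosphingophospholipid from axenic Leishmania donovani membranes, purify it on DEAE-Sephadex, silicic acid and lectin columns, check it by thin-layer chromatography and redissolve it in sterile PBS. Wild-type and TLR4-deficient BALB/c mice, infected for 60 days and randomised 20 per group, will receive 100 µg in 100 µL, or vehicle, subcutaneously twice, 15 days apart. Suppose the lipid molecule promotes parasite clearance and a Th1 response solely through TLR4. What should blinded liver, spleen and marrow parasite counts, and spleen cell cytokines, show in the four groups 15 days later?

Let's draw a two-by-two grid, with genotype down the side and treatment across the top. By day 60, BALB/c mice have established visceral infection. If the lipid acts solely through TLR4, only one box has both the stimulus and its receptor: the treated wild types.

We should ask what else is in the syringe. Sterile PBS and column buffers can carry endotoxin, which thin-layer chromatography would miss and which also signals through TLR4. However, we start from axenic parasites that make no LPS, and solvent extraction and silicic acid disfavour its carry-over, leaving mainly the final column and buffers as sources. Traces given twice under the skin are unlikely to clear an established visceral infection. Under your supposition, they would only add to the response in the same box. An endotoxin assay with a spike-recovery control would help us attribute the effect, but our prediction doesn't move.

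Next, the two vehicle groups needn't match, because TLR4 deficiency may itself weaken parasite control. Liver burdens also tend to fall naturally by this stage. We would lose the comparison only if vehicle burdens approached the counting limit, and infection in spleen and marrow normally persists through day 90. So we compare each treated group with its own vehicle group and test the genotype-by-treatment interaction.

We should therefore see fewer parasites in the liver, spleen and marrow of treated wild types, with the liver possibly offering less room for improvement. Their spleen cells, particularly after restimulation with parasite antigen, should make more IFN-γ, IL-12 and TNF-α, probably with less IL-10 and IL-4. Vehicle-treated wild types should remain infected with a weak Th1 response. Treated and vehicle TLR4-deficient mice should resemble each other in both counts and cytokines, with burdens similar to or somewhat above the wild-type vehicle group.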